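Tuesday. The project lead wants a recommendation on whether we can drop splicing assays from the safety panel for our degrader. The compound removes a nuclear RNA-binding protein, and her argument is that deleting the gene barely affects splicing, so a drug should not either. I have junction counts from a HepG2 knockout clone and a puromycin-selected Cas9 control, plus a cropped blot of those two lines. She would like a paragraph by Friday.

The drug will act on cells that start with their usual amount of protein. Writing f for spliced fraction, I therefore need f(parental) − f(0), and these counts give me f(control) − f(0). Are those the same? My blot has no parental lane, so I cannot tell.

A clone can come through Cas9 selection healthy and band-positive with much of the protein gone. If ours kept a quarter, I would see a quarter of any linear effect and could miss a threshold effect altogether. We might cancel the very assay that would catch trouble. The evidence for low controls comes from a single cell line, so I should measure before assuming anything.

I will request one blot with the control, its sibling clones and the knockout beside 100%, 50%, 25% and 12.5% parental lysate, normalized for loading. Then I want spliced/(spliced + unspliced) from parental cells and controls that match them. If established targets respond and acute depletion in parental cells agrees, I can trust the remaining nulls under these conditions.

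Friday's paragraph will recommend keeping the assays until then.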